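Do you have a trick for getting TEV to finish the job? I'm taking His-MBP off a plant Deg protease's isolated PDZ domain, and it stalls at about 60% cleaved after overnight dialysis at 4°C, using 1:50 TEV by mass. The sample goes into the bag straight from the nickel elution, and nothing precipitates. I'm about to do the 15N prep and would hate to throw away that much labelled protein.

My best bet is that the resistant 40% is soluble aggregate, since MBP can keep a poorly folded passenger in solution with its TEV site buried. Run the stalled digest on gel filtration, and meanwhile give an aliquot fresh TEV at 1:10 with 1 mM DTT for three hours at room temperature.

1. If the uncut fusion runs in or near the void, more TEV won't help. Induce at 16 to 18°C with 0.1 to 0.2 mM IPTG, and keep the eluate to 1 to 2 mg/mL.

2. If the aliquot cuts to completion, the TEV was struggling with cold, imidazole or oxidation. Desalt first into 50 mM Tris pH 8, 150 mM NaCl, 0.5 mM EDTA and 1 mM DTT. Use 1:20 TEV for three hours at 20°C, then a second dose overnight at 4°C. Remove the EDTA and DTT before reverse nickel.

3. If the fusion is unaggregated but still resists, the site is probably too close to the domain. Add three to five glycine or serine residues after it.

Rehearse in unlabelled M9, because folding can change with the medium. If aggregate persists, grow about 1.7 times the volume and accept the loss, as that fraction is unlikely to give a useful spectrum anyway.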